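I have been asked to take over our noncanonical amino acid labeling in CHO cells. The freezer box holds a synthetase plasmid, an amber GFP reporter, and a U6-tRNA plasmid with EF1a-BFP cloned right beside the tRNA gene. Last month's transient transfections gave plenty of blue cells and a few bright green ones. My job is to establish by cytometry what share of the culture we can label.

My first instinct is to trust the vector, since blue shows delivery and bright green shows a working tRNA. But I could see both while losing most of my potential positives. EF1a is a strong Pol II promoter, and such a neighbor can leave severalfold fewer cells with detectable Pol III activity. Reversing BFP is unlikely to help, as tandem and convergent layouts both suffer.

So I need a tRNA-only plasmid, with no mammalian resistance cassette hiding in its backbone. I will run it alone and with BFP on a separate plasmid, alongside the inherited vector and a version with EF1a disabled. That last one separates promoter activity from plasmid size. BFP without tRNA will give me background. Synthetase, reporter and amino acid stay constant, tRNA copies get matched, and promoterless DNA evens out the mass.

At 12 hours and at harvest, I will count green cells out of all live cells, keeping brightness in its own column. The evidence comes from one human line, so CHO may differ. If separate plasmids match the tRNA-only percentage, I will switch to them.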